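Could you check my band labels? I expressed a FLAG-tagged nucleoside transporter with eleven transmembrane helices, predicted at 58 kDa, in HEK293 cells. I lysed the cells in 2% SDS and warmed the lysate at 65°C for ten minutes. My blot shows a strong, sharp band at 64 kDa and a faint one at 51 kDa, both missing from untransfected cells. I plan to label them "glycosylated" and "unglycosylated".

Hold off, because 51 kDa may be your glycosylated monomer. Multipass proteins bind SDS atypically and often run below prediction. SDS lysis with heating, even at 65°C, can turn most of the protein into a sharp aggregate band about 25% higher, which untransfected cells would also lack.

Extract pelleted membranes overnight at 4°C in buffered saline with 1% dodecyl maltoside and protease inhibitors. Clarify, add reducing SDS sample buffer, and leave overnight at room temperature. Run this beside your heated lysate. If harsh handling strengthens the upper band at the lower band's expense, it is probably aggregate. Test glycosylation afterwards, using the gentle extract.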